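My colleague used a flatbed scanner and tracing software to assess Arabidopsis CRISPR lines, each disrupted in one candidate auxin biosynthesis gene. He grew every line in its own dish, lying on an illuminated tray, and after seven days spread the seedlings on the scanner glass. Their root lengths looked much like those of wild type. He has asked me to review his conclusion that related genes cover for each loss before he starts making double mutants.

How severe a weak auxin deficiency looks depends heavily on plate orientation and light history. Even wei8 (taa1), a known biosynthesis mutant, has roughly normal root length under his conditions, so these scans cannot clear his candidates. Darkness followed by light shortens its roots on horizontal plates. On vertical plates, that schedule also severely impairs gravitropism and makes meristems degenerate, damage usually associated with the wei8 tar2 double mutant.

I recommend regrowing the lines before crossing them.

1. Sow candidates in a row beside wild type and wei8 on each replicate plate, on the surface of MS with 1% sucrose and about 1% agar. Stratify for three days at 4°C, then give two hours of light.
2. Stand the plates vertically at about 22°C for three days in darkness and four in continuous light. This is the change that matters most.
3. Scan the roots in place, since spreading them erases their direction. Measure length, and divide the downward distance from base to tip by that length. This vertical growth index is one for a root growing straight down.
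4. Stain the tips with propidium iodide, and record meristem size and the fraction degenerated by confocal microscopy.

He should read the controls first. Wild type should descend with orderly tips, while wei8 should wander and show degeneration. If they look alike, a normal candidate tells him nothing, and he should try the controls under different orientations and schedules, keeping whichever separates them best. The vertical effect rests mostly on one laboratory's images of one mutant, so this check is essential.

Any hit needs auxin measurement under the same conditions, or rescue, because transport and signaling mutants can look similar. Normal roots would still leave other tissues and stages untested. Each figure should state orientation and lighting.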